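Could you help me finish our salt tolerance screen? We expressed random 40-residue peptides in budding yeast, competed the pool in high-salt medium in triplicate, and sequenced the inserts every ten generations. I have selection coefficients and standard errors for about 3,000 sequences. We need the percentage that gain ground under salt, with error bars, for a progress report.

The usual calculation divides rising sequences by all sequences, but it assumes that each arose independently. Libraries can contain almost identical variants that survive read thresholds and turn up in every replicate. A single family may be a fifth of the list, dragging the percentage toward its own fate and making error bars too tight. I cannot say whether your yeast pool is that redundant, so check it this way.

1. Measure all pairwise Hamming distances, flanks included, using edit distance for unequal lengths. Unrelated 40-mers should differ at about 38 positions.
2. Build single-linkage clusters over a series of cutoffs, and use one where the groups hold steady. Failing that, review alignments and report the cutoff's influence.
3. Note each family's size and share of the hits.
4. Let the member with the smallest standard error speak for each family, whatever its fitness.
5. Calculate the percentage and binomial interval from significantly rising representatives out of all families.

Report sequence and family counts, and describe the result as the share of detectable families that outgrew the pool average.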